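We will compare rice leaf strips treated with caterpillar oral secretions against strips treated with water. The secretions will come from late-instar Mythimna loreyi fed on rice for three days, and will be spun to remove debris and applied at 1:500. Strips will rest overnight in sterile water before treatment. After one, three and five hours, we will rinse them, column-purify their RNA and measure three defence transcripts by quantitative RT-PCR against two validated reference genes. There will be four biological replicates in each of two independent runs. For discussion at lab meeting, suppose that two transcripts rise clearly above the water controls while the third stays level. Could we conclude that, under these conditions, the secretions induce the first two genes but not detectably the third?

Cutting leaves into strips switches on many of the same genes as herbivory, so wounding is the first alternative explanation for a rise. However, the overnight rest allows much of that early response to subside, and the water controls have been cut and handled too. Any remaining wound signal, along with any daily rhythm in expression, is shared by both treatments and would not by itself separate them.

Could the secretions distort the measurement? Gut fluid can contain nucleases, PCR inhibitors and remnants of the rice the larvae ate. Here it is spun and diluted five hundredfold, and the strips are rinsed before column purification, so very little should reach the reaction. Residual dietary RNA would be negligible beside that of living tissue, and general inhibition would affect the references as well. With two validated reference genes, a normalisation artefact is also unlikely, particularly as it would tend to lift all three targets together.

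The secretions are a mixture of insect, plant and microbial molecules, and any of these might be the trigger. That would matter if we were naming an elicitor or claiming that the caterpillar makes it. Our statement concerns the secretions as collected, so it holds whichever component is responsible.

The third gene might respond after five hours, at a higher dose or by an amount too small to resolve. Four replicates in each of two runs give reasonable support for clear increases, though they cannot establish that an effect is exactly zero. Saying that induction was not detectable under these conditions already allows for those possibilities.

Yes, we could confidently draw that conclusion from the supposed results. The wording matches what the comparison measures, and the experiment can go ahead as planned.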